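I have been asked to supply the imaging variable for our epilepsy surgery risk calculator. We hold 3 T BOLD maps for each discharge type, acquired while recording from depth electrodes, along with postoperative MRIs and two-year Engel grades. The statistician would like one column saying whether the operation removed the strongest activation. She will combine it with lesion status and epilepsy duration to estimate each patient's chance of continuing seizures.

Above all, I must split the spared maxima according to whether any other significant cluster was removed. A spared maximum points to failure when nothing significant was resected, but patients often do well when a weaker cluster was taken. Contacts dampen signal within about 1.75 cm, which may push the important activation down the ranking. A yes/no column would teach the calculator to overstate some patients' risk and understate that of others.

I will threshold positive responses at z > 3.1 and cluster P < 0.01, calling the top two cluster peaks z1 and z2. A map stays if 0.0813·z1 + 0.6135·(z1 − z2) > 1, and earns high confidence if 0.025·z1 + 0.080·(z1 − z2) > 0.302. I expect to lose about half.

After coregistering the cavities, I need four codes. Fully concordant means the top peak is inside. Partially concordant means it is outside but within 2 cm, with its cluster overlapping the cavity. Partially discordant means the top cluster is untouched but another was resected. Fully discordant means no significant cluster was resected.

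Before handing anything over, I will test the two full categories against Engel I–II versus III–IV with Fisher's exact test. The partial ones, perhaps two fifths of retained maps, get their own rows and are merged only in a sensitivity analysis.

My note to the statistician will say that full discordance is a warning, full concordance is no guarantee, and both partial codes are indeterminate. Partial discordance must not be scored as protective.

I also need to vary the threshold to see which codes change, measure how close resected secondary clusters lie to contacts, and read all of each patient's confident maps for a second focus. Maps from one person are not independent.

The evidence is thin and other labs' findings are mixed, so anyone using this column should check it against local outcomes first.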